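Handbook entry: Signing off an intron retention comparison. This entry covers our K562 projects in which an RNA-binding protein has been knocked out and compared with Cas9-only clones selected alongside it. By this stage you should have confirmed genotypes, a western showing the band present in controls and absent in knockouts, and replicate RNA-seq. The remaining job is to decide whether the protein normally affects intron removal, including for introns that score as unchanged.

1. **Quantify the protein against parental K562.** Run every control beside a parental lysate dilution series on one membrane, with a loading marker. This step matters most, because a selected clone can retain a band while losing most of the protein. The frequency of this is unknown, so check each time.
2. **Use controls near the parental amount, and assay parental RNA too.** A weak control may expose only the most sensitive introns, however many replicates you run.
3. **Score spliced/(spliced + unspliced).** Junction counts alone also track transcript abundance.
4. **Confirm several known targets by RT-qPCR.** A single responder may need only a trace of protein.
5. **Add the protein back in steps up to the parental level, and deplete it acutely in parental cells.** Rescue separates dosage from other clonal changes, while rapid depletion limits adaptation.
6. **Word the result for the dose tested.** With low or unmeasured controls, record that no difference was detected between clones and that a role at normal expression remains open. Claim little influence only when levels match, known targets respond and depletion agrees.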